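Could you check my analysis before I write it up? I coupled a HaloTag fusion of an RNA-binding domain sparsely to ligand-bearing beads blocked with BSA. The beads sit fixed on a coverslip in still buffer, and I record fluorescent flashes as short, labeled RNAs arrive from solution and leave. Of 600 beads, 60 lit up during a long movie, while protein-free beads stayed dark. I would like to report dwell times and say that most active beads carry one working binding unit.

Your usual occupancy calculation is appropriate. Bead counts need extra care when the assay pulls on the protein. There, a molecule that is merely adsorbed to the blocking layer can probably bind once and be torn off, inflating the active fraction and cutting the event short. That is the reason for testing ligand-free beads incubated with the fusion and requiring repeated binding.

Your RNAs diffuse freely in still buffer, so nothing loads the protein's anchor. A working molecule counts toward occupancy however it is attached, and you have no such reason to discard a bead that flashed once.

Take f = 60/600 = 0.10. Mean occupancy is λ = −ln(1 − f), or about 0.105. The expected share of active beads with several binding units is 1 − λexp(−λ)/f, about 5%.

Check that the count of active beads has leveled off by the end of the movie. Then fit the dwell times, allowing for frame time and photobleaching, and report them as unloaded lifetimes. Keep the phrase "binding unit," since these counts cannot establish that it is a monomer.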